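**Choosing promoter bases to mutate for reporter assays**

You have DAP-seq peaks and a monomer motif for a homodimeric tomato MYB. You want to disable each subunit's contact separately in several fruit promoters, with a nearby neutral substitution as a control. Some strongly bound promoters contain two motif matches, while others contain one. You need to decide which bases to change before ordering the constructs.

**Possible cause of the single matches.** A lone match may be half of a tight dimeric site. When subunits sit about 0–1 bp apart, one can prefer bases quite unlike the monomer motif. A search for two consensus copies can then miss the most frequent dimeric site, even with a mismatch allowed. Your neutral control could land in the second half.

**Remedy.** Establish the whole site before designing mutations.

1. Count consensus pairs for every orientation and gap against a background that preserves monomer abundance. Leave negative results at short or overlapping spacings open.
2. Learn complete dimer matrices with both halves unconstrained. This is the decisive step. Run high-throughput SELEX with long random inserts and full-length protein, since truncation can alter spacing preferences. Build each matrix from an enriched seed and its single-mismatch neighbors, allowing several per arrangement.
3. If SELEX is unavailable, align and orient the lone matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. Ordinary discovery on peaks tends to miss long motifs. This fallback is untested, so reserve peaks for validation.
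4. Scan at p = 0.00001 and divide peak hits by shuffled-peak hits. Change the informative bases in each matrix's altered half and rescan. Without a sharp drop, the normal half may account for the signal.
5. Score bound and unbound windows by their best match. Check whether adding each dimer to the monomer increases the area under the precision–recall curve. A gain supports an altered motif, but its absence does not disqualify a conventional one. Inspect promoters with high dimer and low monomer scores.
6. List enriched conventional sites and validated altered ones. For borrowed matrices, check whether simulated sequences selected with a looser motif reproduce the enrichment. Confirm dimer binding by gel shift against a single-site probe.

Now mutate informative bases in each half, and put controls outside the full site. Drastic alteration is well validated in only one plant MYB, so test your own protein rather than assuming it.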